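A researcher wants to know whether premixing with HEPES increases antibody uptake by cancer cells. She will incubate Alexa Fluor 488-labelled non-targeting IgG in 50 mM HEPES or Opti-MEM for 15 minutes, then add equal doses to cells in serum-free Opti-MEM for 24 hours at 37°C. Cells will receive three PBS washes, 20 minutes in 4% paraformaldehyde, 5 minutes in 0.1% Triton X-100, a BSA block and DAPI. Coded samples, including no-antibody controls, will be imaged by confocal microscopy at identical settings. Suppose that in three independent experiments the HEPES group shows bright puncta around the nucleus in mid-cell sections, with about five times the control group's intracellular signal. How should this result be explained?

Let's ask what could put bright dots beside the nucleus. Cells take up IgG by fluid-phase or adsorptive endocytosis, and over 24 hours it travels to late endosomes and lysosomes, which cluster there. Alexa Fluor 488 stays fluorescent in those compartments and can persist after the antibody is digested, so we are seeing accumulated label.

Could we instead be looking at antibody stuck to the surface, or moved inside during processing? PBS washes won't remove everything, and fixation can redistribute some surface-bound cargo. But that would have to supply most of the signal to explain a fivefold difference. Surface material should give a rim or peripheral patches in mid-cell sections, and paraformaldehyde crosslinks IgG before the Triton arrives. Neither route plausibly builds perinuclear puncta in one group. The no-antibody controls also tell us how much is ordinary autofluorescence.

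Could the premix change the antibody itself? In low-salt HEPES, IgG might form small clusters that stick to cells and are engulfed more readily. That is plausible, but it would be a mechanism for increased uptake, so it leaves our answer intact. A simple brightness difference is unlikely, because the dye is insensitive to pH over this range and both groups are imaged after identical processing.

We should therefore read this as a real increase in cell uptake after HEPES premixing, with about five times as much label accumulated, most likely in endosomes and lysosomes. The images don't tell us why uptake rose, and they don't establish that intact antibody reached the cytosol. LAMP1 co-staining would confirm the location, and we would need a cytosolic reporter or functional assay only if she wants to go on to claim cytosolic delivery.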